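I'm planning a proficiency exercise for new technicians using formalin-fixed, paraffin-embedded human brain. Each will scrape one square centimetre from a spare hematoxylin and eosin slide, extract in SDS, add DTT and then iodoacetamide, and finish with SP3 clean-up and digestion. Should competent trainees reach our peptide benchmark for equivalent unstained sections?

Your benchmark and test material differ in what else enters the tube. Unintended ingredients can inhibit a reaction even in perfect hands. Sheep nasal swab extracts can suppress PCR enough to hide infections, possibly because they contain so much background DNA.

For your trainees, the inhibitor is probably eosin. Expect yields as much as 80% below the benchmark, which could make careful workers fail.

The loss arises when stained lysate is reduced and alkylated before clean-up, so teach the reverse order, which gives roughly unstained yields. Have them shake lysate and beads with 2.5 volumes of acetonitrile for 10 minutes, then wash twice in 70% ethanol and once in acetonitrile. Only after resuspending in 50 mM ammonium bicarbonate should they reduce, alkylate and digest.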